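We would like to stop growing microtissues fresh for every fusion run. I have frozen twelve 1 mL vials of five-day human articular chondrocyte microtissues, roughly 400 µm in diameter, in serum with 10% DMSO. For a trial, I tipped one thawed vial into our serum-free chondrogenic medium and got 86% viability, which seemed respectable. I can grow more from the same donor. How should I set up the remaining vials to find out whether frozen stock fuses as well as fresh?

Change the thaw first. The dead fraction from a lost shell of thickness t on radius R is 1 − (1 − t/R)³, assuming uniform cell density. At your size, losing the whole outer 10 µm would still leave 86% alive. Direct transfer to serum-free medium can do such damage, and those surfaces then become glycosaminoglycan-poor seams that persist through two weeks of culture.

Thaw at 37 °C and keep every solution warm. Take the DMSO out by washing each vial in 10 mL of medium with 90% serum. Then give five minutes in 50% serum, five minutes in 10%, and a final wash and resuspension in your serum-free medium.

Run this beside direct dilution and never-frozen microtissues of the same donor and age. Locate dead cells by confocal live/dead staining, including an ethanol-killed control. Fuse all groups at 2% oxygen, then assess joints and Alcian blue-positive area on day fourteen.

Stepwise-washed constructs may look almost like fresh ones. The suspected cause, oncotic shock from sudden protein loss, is unproven, and the evidence is preliminary, so keep all three groups.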